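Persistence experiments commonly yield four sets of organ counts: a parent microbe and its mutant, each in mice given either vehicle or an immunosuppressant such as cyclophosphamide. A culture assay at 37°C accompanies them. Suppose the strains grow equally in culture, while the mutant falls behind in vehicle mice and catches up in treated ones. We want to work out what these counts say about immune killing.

Assume a population grows at rate r(T), where T is core temperature, and is killed at rate k. With equal inocula and roughly exponential change, the parent-minus-mutant difference in mean log10 burden after time t is

D = (G + K)t / ln 10.

Here G is the parent's growth advantage averaged over the temperatures experienced, and K is the extra immune killing suffered by the mutant.

The culture assay establishes no growth advantage at 37°C only. Mice spend their nights near 38°C, where a mutant may stall, so G can be large. Cyclophosphamide may reduce K, but by cooling mice about 1°C it may also reduce G. A strain-by-treatment interaction measures only the change in their sum.

We must therefore assess G separately. Measure mutant-to-parent growth ratios from 36 to 39°C, and match them to each group's round-the-clock core temperatures. Then hold T equal, through warming or verified immune depletion that leaves temperature unchanged. Any remaining fall in D reflects immunity or another treatment effect. The algebra shows that cooling could suffice, but direct evidence is slight, so this control matters.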